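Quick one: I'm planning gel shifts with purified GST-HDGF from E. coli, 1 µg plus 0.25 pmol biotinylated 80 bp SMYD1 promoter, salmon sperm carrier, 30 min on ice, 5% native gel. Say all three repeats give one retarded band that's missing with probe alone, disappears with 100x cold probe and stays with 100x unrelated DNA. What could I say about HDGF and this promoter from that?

I'll follow the protein through the tube. Roughly 19 pmol of fusion meets 0.25 pmol of probe among plenty of carrier DNA. Over 30 minutes on ice it should stay folded, sampling DNA and lingering on preferred sites. In the gel, weak complexes tend to separate, so a discrete band suggests a reasonably persistent interaction.

Could GST be doing the binding? It has little affinity for DNA, and to explain this result it would have to hold the promoter while ignoring both carrier and unrelated competitor. That is unlikely, and a GST-only lane would check it cheaply. GST does dimerise, so each HDGF arrives with a partner that could hold on when it lets go. That may strengthen apparent affinity, but is unlikely to create the preference for this fragment.

Would spare protein simply soak up the competitor? It meets 25 pmol of cold probe, comparable to its own total amount, so competition could have been incomplete. But your band disappears, showing that there is enough to occupy the active protein, while the same excess of unrelated DNA, assuming similar length, fails to draw it away.

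I would say that recombinant GST-HDGF binds this 80 bp SMYD1 promoter fragment in vitro, with specificity relative to the unrelated DNA tested, most likely directly through HDGF. The result doesn't give an affinity or exact binding site, or show occupancy or regulation in cells. Mutant competitors would locate the site, ChIP would test occupancy, and reporter or knockdown experiments would test regulation.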